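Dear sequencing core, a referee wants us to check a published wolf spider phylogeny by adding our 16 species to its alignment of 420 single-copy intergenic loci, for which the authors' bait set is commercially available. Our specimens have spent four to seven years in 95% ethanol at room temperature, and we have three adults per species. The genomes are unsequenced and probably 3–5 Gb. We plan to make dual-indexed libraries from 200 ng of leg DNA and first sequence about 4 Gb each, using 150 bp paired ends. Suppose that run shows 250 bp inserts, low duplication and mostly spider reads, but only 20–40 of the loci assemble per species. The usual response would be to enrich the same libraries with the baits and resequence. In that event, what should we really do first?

The first thing to establish is whether 20–40 loci is a poor return at all. Four gigabases over a 3–5 Gb genome gives about 0.8–1.3-fold coverage, and slightly less once the overlap between 150 bp mates on 250 bp inserts is discounted. Single-copy loci generally need several-fold coverage to assemble, so recovering only a small minority is what sound libraries should give.

Storage could still undermine capture. Besides preserving tissue, 95% ethanol carries water, which allows slow hydrolysis over years at room temperature. However, 250 bp inserts are well suited to hybridisation, and mostly spider reads argue against microbial overgrowth. Ethanol can also carry DNA between animals sharing a vial, but nothing described suggests mixed species, and an adult leg should supply far more DNA than its surface carries. Neither concern justifies new extractions.

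Library complexity matters more, because enrichment cannot recover molecules that were never converted. Low duplication in a shallow run is only partial reassurance, but 200 ng represents roughly 40,000–65,000 haploid genomes, so even an assumed 1% conversion leaves hundreds of copies of each target. The streptavidin beads and adapters can drag along unwanted DNA, especially from a repeat-rich genome, but this mainly costs on-target reads, and the standard blockers and washes address it.

Intergenic targets might also have diverged too far from the baits. Yet these loci were alignable across the published wolf spiders, capture typically tolerates around 10–15% mismatch, and low coverage already explains the missing loci. Deeper shotgun sequencing would avoid the baits, but reaching an assumed 15-fold coverage would take 45–75 Gb per library, almost all of it irrelevant to the referee's request.

The right first step is therefore the usual one: enrich the existing libraries with the authors' baits and resequence. Confidence in that choice is high, although the exact number of loci recovered will vary among species.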